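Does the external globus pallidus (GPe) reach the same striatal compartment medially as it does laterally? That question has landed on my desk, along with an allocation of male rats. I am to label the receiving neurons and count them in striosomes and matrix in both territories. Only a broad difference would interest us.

Striatal axons pour into GPe, so I'd have expected AAV1 placed there to behave like FluoroGold and label both compartments alike. It doesn't. AAV1-Flpo with a Flp-dependent reporter picks out matrix cells almost exclusively, much as GPe's own boutons do. Presumably it passes forward through synapses, although choosy retrograde uptake could explain it too.

So I'll use 7 × 10^12 vg/mL in GPe, give the striatal reporter on day 7, and perfuse on day 28. Mu-opioid receptor staining will let me count equal neighboring areas of each compartment.

Other groups don't all see the same thing, which makes local validation my priority. In both territories, I need anterograde bouton maps and 5% FluoroGold maps from separate rats, using the same coordinates and at least four days of FluoroGold transport. I also need Flpo-free controls with a capsid-matched constitutive reporter in another color, and optogenetic recordings for crucial connections.

Wherever the checks fail, I'll trace differently. Wherever cells follow boutons rather than FluoroGold, without leak or reporter bias, I'll count them as putative recipients.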